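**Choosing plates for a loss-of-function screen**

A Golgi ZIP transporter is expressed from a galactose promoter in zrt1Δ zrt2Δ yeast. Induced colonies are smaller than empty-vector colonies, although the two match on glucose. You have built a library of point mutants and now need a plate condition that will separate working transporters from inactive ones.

First establish why the wild-type protein slows growth. It may overload the cytosol with zinc, even in this uptake-deficient host. Spot it beside the vector strain on galactose with and without 20 µM TPEN, a cell-permeable chelator, using less if the control struggles. If the ZIP strain itself improves, screen on plain galactose and treat large colonies as candidate inactive mutants, checking their expression. Extra zinc is a weaker test, because sick cells may simply tolerate a second stress badly. Evidence for this behavior is limited, so confirm rescue before plating the library.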